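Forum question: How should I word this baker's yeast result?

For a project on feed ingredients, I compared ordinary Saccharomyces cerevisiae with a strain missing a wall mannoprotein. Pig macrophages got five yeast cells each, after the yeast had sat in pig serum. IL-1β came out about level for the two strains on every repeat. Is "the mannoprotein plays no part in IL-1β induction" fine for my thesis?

Best answer: For now, write "release was similar at equal input of opsonized yeast, and the mannoprotein's contribution is unresolved." Changing the wall may change how serum coats it and how many yeast get engulfed. A less stimulating mutant could draw level simply by entering in larger numbers.

To go further, compare both strains with and without serum, plating the inocula to check input. Spin them onto the macrophages and allow about half an hour. Stain the yeast before and after permeabilization with different colors, and count those showing just the later color per macrophage. Follow IL-1β and yeast survival in parallel wells.

Above all, find out whether engulfment matters in your cells. Yeast can signal from the surface, and serum coating can alter signaling too. Include cytochalasin D for both strains in both conditions and confirm the block microscopically, or vary the dose until internal counts agree.

If more mutant gets in, lower release after blocking or a shortfall at equal internal counts points to a masked contribution. If an effective block leaves IL-1β untouched, leave uptake out of your explanation.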